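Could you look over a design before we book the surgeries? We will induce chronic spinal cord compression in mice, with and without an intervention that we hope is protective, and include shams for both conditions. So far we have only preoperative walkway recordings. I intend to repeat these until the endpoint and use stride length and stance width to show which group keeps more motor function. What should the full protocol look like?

Above all, base your motor ranking on swimming and rotarod, and measure pain whenever you record gait. An intervention can spare motor capacity while making mice more sensitive. If they then protect their paws with short, broad steps, the walkway will put your more capable group last.

1. Test every mouse, shams included, before surgery and every two weeks. Allow an hour to acclimatize, apply a 0.4 g von Frey filament ten times per paw, and count withdrawals. Omit mice with more than two baseline withdrawals from pain analyses. Average three tail flick latencies too, as thermal changes can lead mechanical ones by weeks.

2. At the endpoint, film swimming at 25–30°C, which takes weight off the paws. Divide distance by time for uninterrupted swims that avoid the walls.

3. Introduce the rotarod only then, as a precaution against exercise changing the disease. Give five days of low-speed training, 30 minutes daily, and average three trials at 3.5 to 35 rpm with a 500-second cap. If all shams reach it, compare their swim speeds for underlying differences.

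4. If feasible, stimulate the sural nerve under anesthesia at increasing currents and record lumbar dorsal horn field potentials. This checks that withdrawal differences are sensory, since weak mice may simply withdraw less. Examine amplitudes even when thresholds match.

5. Express performance relative to matched shams, and report gait and pain separately. Poorer walking with better performance and more hypersensitivity points to guarding, especially if gait changes before weakness is expected. Poorer results on the walkway, rod and swim together support a real deficit. If sensitivity is similar and the tasks agree with gait, your original measure is reasonable.

Support for the guarding explanation is slim and confined to female mice. You can test it by seeing whether a non-sedating analgesic improves their walking.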